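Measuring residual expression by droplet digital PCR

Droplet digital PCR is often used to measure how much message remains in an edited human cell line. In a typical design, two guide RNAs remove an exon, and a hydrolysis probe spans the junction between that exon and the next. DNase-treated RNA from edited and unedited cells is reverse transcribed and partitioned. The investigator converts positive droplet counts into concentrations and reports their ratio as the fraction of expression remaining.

This ratio is valid only if the counted molecules come from the edited gene. Mammalian genomes contain retrocopies, which are spliced mRNAs reinserted as DNA. A recent copy can carry both primer sites and the very junction that the probe recognizes. If it is transcribed, a complete knockout appears partial. DNase leaves this RNA intact, and no-RT wells do not reveal it.

Before counting, search several genome assemblies with the spliced mRNA and align any intronless matches, including their untranslated regions. Place the primers' 3' ends on bases unique to the parent, and check specificity against pure parent and copy templates.

To assign an existing signal, amplify the same region in bulk from the edited cells, sequence several clones, and match their variants to genomic loci. Copy sequence means that the assay needs redesigning, whereas parental sequence suggests incomplete deletion or contamination. Test separately for exon-skipped RNA with primers outside the deletion.

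The evidence for this problem comes from endpoint PCR on one gene, so measure the copy's contribution instead of assuming a standard background.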